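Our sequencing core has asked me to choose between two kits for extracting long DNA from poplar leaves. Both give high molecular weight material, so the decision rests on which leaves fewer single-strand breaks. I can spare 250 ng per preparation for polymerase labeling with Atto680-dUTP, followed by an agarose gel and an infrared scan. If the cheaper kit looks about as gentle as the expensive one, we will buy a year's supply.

What could make the kits look falsely similar? Any fluorescence added equally to both would do it. Some lots of Atto680-dUTP contain impurities that end up at the genomic position, well behind the free nucleotide, and switching to CF680R-dUTP would make that more likely. Loading straight from the tube could therefore have me recommending the harsher kit.

My order of work will be to label, stop, clean on a P30 gel-filtration spin column, and only then load. I know nothing about our lot, so I want no-DNA and no-polymerase blanks with the complete dose of dye, each run cleaned and uncleaned. The first shows what comigrates unaided, and the second includes whatever adheres to the DNA. Appreciable signal in a cleaned blank means another round of purification.

For each band, I'll take away the no-polymerase reading and divide by the product of the in-gel calibration slope and the DNA mass, measured after the spin. After checking linearity with fixed-mass mixtures of nicked and intact DNA, I'll give the core a ratio between kits.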